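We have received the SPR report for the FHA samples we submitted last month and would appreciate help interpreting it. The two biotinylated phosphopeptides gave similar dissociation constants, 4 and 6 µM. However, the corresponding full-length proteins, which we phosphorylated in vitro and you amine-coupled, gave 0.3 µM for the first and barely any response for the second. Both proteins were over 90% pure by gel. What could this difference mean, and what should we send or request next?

The first protein probably makes additional contacts outside the phosphopeptide, which can let an FHA domain distinguish proteins whose peptides bind alike. Multiple sites or rebinding could also explain its roughly 13-fold tighter binding. The second result is inconclusive. The likeliest causes are incomplete phosphorylation at the relevant threonine, which gel purity doesn't reveal, or inactivation by amine coupling. The site could also be masked in the folded protein.

I'd proceed in this order:

1. Ask us for the sensorgrams, fits, immobilization levels and observed versus theoretical maximum responses. These show whether enough protein was coupled and whether the 0.3 µM fit is reliable.
2. Check both proteins by intact mass or Phos-tag, with phosphosite mapping to confirm the threonine. If occupancy is low, repeat the kinase reaction for longer or with more enzyme.
3. Send each protein phosphorylated and unphosphorylated, ideally with a Thr-to-Ala control. About 100 to 200 µg of each, gel-filtered and carrying a single biotin tag, is usually ample.
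4. Request low-density oriented capture, with FHA from about 0.02 to 50 µM.
5. If the tighter binding holds, model the FHA with each whole phosphoprotein in AlphaFold 3 and look for contacts unique to the first. These are only predictions, so send mutants of each side, checked for folding and unchanged substrate phosphorylation. Disrupting a real second contact should weaken protein binding while leaving the FHA's peptide affinity intact.

If retagging is slow, request solution competition against the existing peptide surface, which avoids coupling altogether but needs more protein. If the second protein is well phosphorylated and folded but still doesn't compete, masking becomes the best explanation.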